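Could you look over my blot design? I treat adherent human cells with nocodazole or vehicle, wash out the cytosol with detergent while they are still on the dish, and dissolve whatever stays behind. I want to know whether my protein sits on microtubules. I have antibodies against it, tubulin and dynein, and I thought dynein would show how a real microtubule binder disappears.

Use MAP4 or EML4 for that job, because dynein will probably rise as tubulin falls. Nuclei stay on your dish, and nocodazole apparently sends dynein, dynactin, BICD2 and LIS1 to the nuclear envelope, where they resist detergent. Any band therefore changes by its gain on other retained structures minus its loss from microtubules. Do not normalise to dynein either. If your protein falls, that suggests microtubule association, but a steady or stronger band cannot exclude it. Responses may vary between cell types, so stain treated and control cells before and after extraction, checking the nuclear rim first.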